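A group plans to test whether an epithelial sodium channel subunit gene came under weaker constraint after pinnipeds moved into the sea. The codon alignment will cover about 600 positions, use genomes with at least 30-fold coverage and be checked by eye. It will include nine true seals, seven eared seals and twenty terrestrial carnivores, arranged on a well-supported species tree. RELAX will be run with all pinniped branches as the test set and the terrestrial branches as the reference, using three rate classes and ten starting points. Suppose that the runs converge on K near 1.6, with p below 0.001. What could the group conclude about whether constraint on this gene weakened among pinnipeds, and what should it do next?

The small p-value makes it tempting to declare the hypothesis supported, but the direction matters. RELAX raises the reference dN/dS values to the power K. Relaxation gives K below 1, drawing them toward neutrality, whereas 1.6 pushes them away from it. Taken at face value, your result indicates intensified selection.

Could that be a technical accident? Agreement across ten starts makes a poor optimum unlikely. Good coverage and an inspected alignment argue against sequencing or alignment errors, and the well-supported tree limits concern about topology.

Intensification need not mean tighter constraint, however. A single K governs all three rate classes, so it can rise because conserved sites became more conserved or because a small class above 1 evolved faster. That class could drive the fit even while constraint loosened elsewhere.

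The test set also combines two long-separated families under one parameter. True seals and eared seals differ in diving, fasting and lactation, so a shared marine habitat does not guarantee shared demands on sodium handling. Strong intensification in one could conceal relaxation, or even loss of function, in the other. Convergence and significance would not expose this, and nothing in the design excludes it. Nor can one ancestral move into the sea separate the effect of habitat from other pinniped traits.

The group should report that the pooled test supports intensification and gives no evidence of pinniped-wide relaxation, while leaving relaxation within a lineage open. It should next fit each family separately against the terrestrial reference, leaving the other family and the pinniped stem out of both sets, and examine the fitted rate classes and their weights. It should also check the original gene sequences for stops and frameshifts, which preparing a codon alignment can hide.

I expect intensification to persist in at least one family, with moderate confidence. Whether it holds in both cannot be predicted from the pooled K.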